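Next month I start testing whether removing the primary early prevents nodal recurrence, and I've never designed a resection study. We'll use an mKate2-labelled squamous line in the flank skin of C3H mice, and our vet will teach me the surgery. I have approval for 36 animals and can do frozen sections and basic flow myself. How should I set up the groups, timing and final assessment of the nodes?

I'd use six mice for a pilot, then three groups of ten: early resection, late resection, and nodes collected at the early surgery time. That last group shows whether tumour had already arrived. Ten per group only detects large differences, roughly 80% versus 20%.

Use the pilot to confirm nodal spread, drainage and retained fluorescence, since mKate2 can be immunogenic. Ideally, practise surgery on cadavers first. Implant at a consistent site, well clear of the inguinal node so you don't excise it.

Start with resection at about 4 to 5 mm versus 8 to 10 mm, adjusting from the pilot. Randomise beforehand, take 2 to 3 mm margins, check them histologically, and standardise analgesia. Assess both groups on the same day after implantation, about four weeks after late surgery, with humane endpoints set in advance. Record local regrowth separately, because it can reseed nodes.

Make the primary outcome the proportion of mice with histologically positive nodes, scored blind. Collect ipsilateral inguinal and axillary nodes, contralateral nodes and lungs. Fix in 4% PFA, cryoprotect in sucrose, and section throughout at 100 to 200 µm intervals. Confirm deposits with pan-cytokeratin, since macrophages can carry red protein. Follicular dendritic cells, which are CD45-negative, may also hold it without any metastasis. That's uncertain for mKate2, so stain pilot nodes for CD21/35 and IgD, and exclude red signal that follows CD21/35-bright networks within follicles. I'd skip flow, which consumes the node and can miss small deposits.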